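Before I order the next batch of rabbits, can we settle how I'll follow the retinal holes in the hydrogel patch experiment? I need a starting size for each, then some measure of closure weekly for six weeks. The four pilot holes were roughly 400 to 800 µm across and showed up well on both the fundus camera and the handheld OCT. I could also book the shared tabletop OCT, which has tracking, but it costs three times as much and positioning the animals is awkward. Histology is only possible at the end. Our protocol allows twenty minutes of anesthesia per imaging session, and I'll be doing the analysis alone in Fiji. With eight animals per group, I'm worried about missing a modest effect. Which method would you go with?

I'd use the handheld OCT, with open hole area from a dense volume as the main measure and a quick fundus photograph each session. Photographs alone can mistake a hole under clear gel for a closed one, and single B-scans are hard to reposition weekly.

Dilate before anesthesia, keep the cornea wet, and take two or three volumes about 3 mm wide at 20 to 30 µm spacing. Get the baseline immediately after making the hole, before patching if possible. In Fiji, reslice to en face, trace the opening on coded files, and confirm the edges on B-scans. Define closure beforehand as continuous retinal tissue, with histology as the final check. Human scale settings will be wrong for rabbits, so correct for eye size and register each visit to baseline landmarks.

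Eight per group gives 80% power only for a difference of about 1.5 standard deviations, so a modest effect could well be missed. Make the holes as uniform as possible, and use a mixed model adjusted for baseline area, with the rabbit as the experimental unit.

Before ordering, scan a patched pilot eye twice, repositioning in between. Book the tabletop only if repeat error is large relative to the variation between animals and tracking actually locks onto rabbit eyes. Otherwise, spend the money on more rabbits.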